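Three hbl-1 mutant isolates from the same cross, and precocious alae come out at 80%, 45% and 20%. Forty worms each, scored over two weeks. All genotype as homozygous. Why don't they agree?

My best bet is that the isolates were scored at different stages or under different conditions over those two weeks, with a background modifier next. Forty worms gives an uncertainty of about 15 percentage points either way, so chance won't explain 80% versus 20%.

Staging matters because animals scored before the L3 molt is complete may not show alae yet, while those at the final molt have them normally. Precocious alae can also be faint and patchy, so your threshold may have drifted. Culture history matters too, since passage through dauer can suppress precocious phenotypes, and temperature can shift penetrance. Start by splitting your existing counts by date and plate. If the numbers follow the day more than the isolate, you probably have your answer.

The deciding test is to score them side by side. Grow all three well fed at 20°C for two or three generations, alongside the original mutant and N2, then do short egg lays. Have someone code the plates, and pick early to mid L4s by vulval and gonad morphology. Score one side per worm as having no, partial or full alae, using about 40 per strain on each of three days. If the isolates converge, the problem was procedural and you can use any of them.

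If the ranking holds, a modifier probably segregated in the cross, either from the other parent or from the original mutant stock. Check that any transgene or second mutation is in the same state in all three, and see which isolate matches the parent. Some multicopy reporters, including scm::gfp, suppress precocious alae in lin-42 nulls and might in hbl-1, so if you crossed one in, compare mutant siblings with and without it. Then backcross the highest and lowest to N2 three or four times, following hbl-1 by genotype, and recover several homozygous lines from each. Because hbl-1 is on the X, sons of mutant mothers all carry the allele, though they may mate poorly.

If they still disagree, suspect a linked variant, and either sequence the extremes or remake the allele in N2 by CRISPR. Freeze all three now, and report them separately until this is settled.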